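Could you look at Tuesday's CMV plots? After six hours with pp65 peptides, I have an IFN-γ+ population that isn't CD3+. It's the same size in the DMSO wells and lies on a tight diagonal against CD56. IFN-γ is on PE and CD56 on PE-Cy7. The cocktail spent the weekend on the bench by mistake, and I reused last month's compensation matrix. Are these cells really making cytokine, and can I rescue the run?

Probably not. I can't see the plots, but that tight diagonal strongly suggests degraded PE-Cy7. Light and warmth damage the tandem so that it emits more in the PE channel, making CD56+ NK cells look IFN-γ+ with or without peptide. The old matrix may be adding to the error.

- To confirm it, stain cells with the CD56 antibody stock alone and apply the old matrix. A diagonal implicates the matrix or stock, while a clean result points to the cocktail. Leftover cocktail on unstimulated, unpermeabilised cells should reproduce the artefact.
- To rescue the files, try increasing the compensation for PE-Cy7 spill into PE on a copy, until CD56+ and CD56-negative cells in the DMSO well have matching PE medians. Apply that to every well and treat it as exploratory, since fresh single stains won't match the damaged dye.
- For T cell results, gate on CD3+ CD56-negative cells and subtract DMSO. These may be usable if the positive control worked and any other tandems look sound, but note that you've excluded CD56+ T cells, which can include CMV responders.

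I wouldn't report NK cytokine results from this run. If you need those or a definitive total T cell response, repeat with fresh cocktail, kept cold and dark, and same-day compensation controls from the same antibody vials.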